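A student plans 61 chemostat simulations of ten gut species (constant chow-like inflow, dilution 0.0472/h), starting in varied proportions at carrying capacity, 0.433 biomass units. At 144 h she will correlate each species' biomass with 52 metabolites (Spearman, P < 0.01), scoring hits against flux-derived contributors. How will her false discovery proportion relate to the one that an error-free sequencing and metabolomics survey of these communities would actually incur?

The main difference between the two analyses is the denominator. The simulation uses absolute biomass, whereas sequencing reports each species' share. Dividing by the total changes Spearman correlations only if totals vary enough to reorder the communities. Here every run starts at the same carrying capacity and receives the same inflow and dilution. By 144 h, about 6.8 volumes have passed through, so totals can drift with differences in yield, but the shared nutrient supply should keep that spread small beside the differences in individual species seeded in varied proportions. Absolute and relative abundances should therefore rank the communities similarly.

Sequencing also counts gene copies rather than biomass. A fixed conversion factor for each species leaves its ranks unchanged except through the shared denominator, which is likely to be a secondary effect. The main sources of false discoveries, including covariation between competitors and several species acting on one metabolite, are present in both analyses.

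Her false discovery proportion should thus be about the same as that of an error-free survey of these communities, with some borderline pairs changing status. Both may be far above 1%, because a real correlation need not identify a contributor.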